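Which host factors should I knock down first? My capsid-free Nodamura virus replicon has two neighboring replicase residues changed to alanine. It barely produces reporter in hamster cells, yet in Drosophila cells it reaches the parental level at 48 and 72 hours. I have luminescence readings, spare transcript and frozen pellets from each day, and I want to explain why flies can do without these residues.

Hold off on knockdowns until you know what replicated in the fly cells. Wildtype revertants can overtake a mutant within days, even without cell-to-cell spread, making a shared requirement look host-specific.

Extract RNA from your pellets, remove DNA, and sequence an RT-PCR product spanning both alanines, alongside your spare transcript. For each mutated position, divide the wildtype peak's height by all peak heights combined. If that fraction climbs, the residues matter in flies too, and your readings overstate mutant fitness. Confirm with a freshly verified clone, because stray wildtype template behaves similarly.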